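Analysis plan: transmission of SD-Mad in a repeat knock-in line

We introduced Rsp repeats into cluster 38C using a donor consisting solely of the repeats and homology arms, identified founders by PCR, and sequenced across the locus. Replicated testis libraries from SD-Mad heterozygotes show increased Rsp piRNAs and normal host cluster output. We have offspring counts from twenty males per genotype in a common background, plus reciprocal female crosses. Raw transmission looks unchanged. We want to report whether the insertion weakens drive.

These counts arise in two stages: the driver eliminates competing sperm, and the resulting offspring then survive to scoring at rates that can depend on genotype. Female crosses capture survival alone, because sperm killing does not operate there.

Unchanged drive despite extra piRNAs can mislead when a selection marker's strong promoter remains in the cluster, where it may render the RNAs inactive. Our donor supplied only repeats, and founders were found by PCR. No such promoter is present, so we will analyze the existing crosses directly.

We will calculate w as SD offspring divided by non-SD offspring from heterozygous females. Each male's corrected transmission will be D/(D + wN), where D and N are his SD and non-SD offspring. Treating males as replicates, we will report the difference between knock-in and parental genotypes with a confidence interval.

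If that interval excludes a meaningful reduction, we will conclude that this increase in Rsp piRNAs does not appreciably weaken SD-Mad. The conclusion will cover the dose achieved and this haplotype.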